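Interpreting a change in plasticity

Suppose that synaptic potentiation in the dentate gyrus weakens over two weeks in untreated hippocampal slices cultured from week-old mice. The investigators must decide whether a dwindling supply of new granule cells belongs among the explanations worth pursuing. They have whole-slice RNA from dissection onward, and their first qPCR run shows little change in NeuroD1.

That explanation must stay under consideration. NeuroD1 identifies differentiating progenitors in vivo, but in cultured slices its total mRNA can look unchanged when neuron production has shrunk to about a tenth.

Measure DCX and Hes5 instead. Calculate 100 × 2^−(ΔCt − mean day 0 ΔCt), where ΔCt is target minus reference Ct and day 0 is freshly cut tissue. As a tentative guide, both halve by day 3 and eventually reach 20–30%, understating the true loss. Verify the decline by counting BrdU/Prox1 double-positive cells before testing whether it affects plasticity.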